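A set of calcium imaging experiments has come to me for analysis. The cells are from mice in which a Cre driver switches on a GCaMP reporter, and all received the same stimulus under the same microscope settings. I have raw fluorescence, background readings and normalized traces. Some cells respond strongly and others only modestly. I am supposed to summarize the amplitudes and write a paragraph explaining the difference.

My instinct is to write about two cell types, but that assumes normalization removed differences in expression. It only does so when the indicator dominates resting fluorescence. If its share of the baseline is p, with autofluorescence making up the rest, a true fold change R becomes 1 + (R − 1) × p. Even Rosa26 reporters offer no guarantee, since TH-Cre can leave some chromaffin cells barely visible.

I should begin by plotting amplitude against baseline minus background, then check peak timing, half-widths, noise and bleaching. Should the modest responders prove faint but kinetically normal, weak expression becomes my leading explanation. Unusual brightness would suggest high resting calcium, and comparable brightness would reopen the cell-type question.

For faint cells, my paragraph will give separate counts, amplitudes and kinetics, described as consistent with lower expression. The autofluorescence account remains a hypothesis, so I want GFP staining and reporter-negative controls too. Before more breeding, we should inspect labeling across several mice and, for chromaffin work, consider the more uniform Sox10-Cre.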